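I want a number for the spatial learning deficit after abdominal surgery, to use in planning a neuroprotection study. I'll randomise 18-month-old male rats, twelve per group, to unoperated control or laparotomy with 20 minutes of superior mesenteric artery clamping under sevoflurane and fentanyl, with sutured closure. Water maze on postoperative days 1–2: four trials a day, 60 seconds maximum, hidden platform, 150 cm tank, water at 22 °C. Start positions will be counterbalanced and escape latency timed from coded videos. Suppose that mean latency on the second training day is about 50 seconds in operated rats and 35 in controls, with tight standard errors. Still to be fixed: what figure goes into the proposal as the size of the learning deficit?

Let's write down what the clock measures: latency is distance swum divided by speed, plus any time spent floating. We want the part that reflects knowing where the platform is, but we are testing old rats 24 to 48 hours after opening the abdomen and making the gut ischaemic. The fentanyl has long worn off, swimming works the sutured abdominal wall, and water at 22 °C chills an unwell animal. The controls have none of that postoperative burden.

How much slowing would we need to explain the gap? Suppose, for illustration, that controls swim at 20 cm/s, covering 7 metres in 35 seconds. An operated rat swimming the same route at 14 cm/s takes 50 seconds. A 30% drop in speed therefore produces the whole difference with no learning deficit, and a 15% drop produces about 6 of the 15 seconds. Slowing in that range is quite plausible this soon after surgery. Coded videos and tight errors do not protect us from it.

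We also have a ceiling. A mean of 50 seconds with a 60-second limit suggests that many operated trials time out, which compresses the variance and makes a standardised effect size unreliable. There may well be a real cognitive deficit, but these latencies cannot isolate it.

So we have no learning-deficit figure for the proposal yet. We can report 15 seconds as an early postoperative difference in escape latency, probably inflated by physical impairment, but we shouldn't power a neuroprotection study on it. Let's extract speed, floating time, heading error and path efficiency from the videos, remembering that timeouts also truncate path length. For the planning figure, we should run a pilot after recovery, at roughly 7 to 14 days, confirm comparable swim speed and visible-platform performance, and use the difference in path length or probe-trial proximity to the platform site.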